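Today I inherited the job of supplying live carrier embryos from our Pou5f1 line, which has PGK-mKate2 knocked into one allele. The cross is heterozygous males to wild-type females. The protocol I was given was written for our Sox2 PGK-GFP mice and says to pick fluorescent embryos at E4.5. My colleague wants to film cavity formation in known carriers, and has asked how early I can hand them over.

If I copied the protocol, I would tell her that PGK is too weak before the blastocyst stage and her film is impossible. But that late date may belong to Sox2. The same promoter can become visible a day or more earlier at another locus, in step with strong zygotic expression of the host. For Sox2 that happens in blastocysts, whereas for Pou5f1 it happens around eight cells. Maternal Oct4 stores do not count towards this.

My expected positive fraction is p = t × d, with t = 0.5 for inheritance and d for the proportion of carriers I can see. So I predict almost nothing at four cells, some dim carriers at eight, and close to half the dish glowing as morulae. That would be in time for her.

I should not promise yet, since the pattern is known from just two loci and mKate2 needs time to mature. I will follow numbered embryos next to noncarriers, genotype them afterwards, and choose the first stage with clean separation. On delivery days, well under half positive will warn me that I am leaving carriers behind.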